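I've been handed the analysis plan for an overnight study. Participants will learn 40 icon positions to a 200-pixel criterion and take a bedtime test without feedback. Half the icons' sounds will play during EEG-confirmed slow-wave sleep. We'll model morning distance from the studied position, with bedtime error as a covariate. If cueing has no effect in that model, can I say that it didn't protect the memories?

I'd normally ask whether the sounds arrived in the intended sleep stage, but the EEG answers that. What bothers me is that people can finish learning with settled inaccuracies, while we keep only the size of each miss. Two misses of equal size can lie far apart, so a score like that can conceal real change.

An icon 90 pixels left of target at bedtime and 90 above it by morning would look perfectly retained. The covariate can't help, since it has no direction either. If sounds maintain the sleeper's own version, as they probably do, I could be calling real protection a failure.

A null wouldn't justify that claim, then. I'll prespecify the distance from bedtime placement to morning placement as the stabilization score, drop likely bedtime guesses, and match the sets on bedtime error. First I'll check, with conditions pooled, that this drift averages below morning error for most people, reverting to error if not. Then I'll test uncued minus cued drift and report accuracy alongside it.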